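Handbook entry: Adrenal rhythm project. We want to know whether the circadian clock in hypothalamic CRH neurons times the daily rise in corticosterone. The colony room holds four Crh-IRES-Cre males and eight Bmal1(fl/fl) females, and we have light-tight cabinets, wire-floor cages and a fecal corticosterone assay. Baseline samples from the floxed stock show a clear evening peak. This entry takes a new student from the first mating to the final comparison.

Make the knockouts homozygous for Cre. The customary single copy leaves BMAL1 in paraventricular (PVN) CRH neurons and hormone rhythms intact, so the clock would wrongly appear dispensable.

1. Cross the two stocks and keep Crh(Cre/+); Bmal1(fl/+) pups, which carry both alleles.
2. Mate these to Bmal1(fl/fl) mice. Keep the quarter that are Crh(Cre/+); Bmal1(fl/fl), so that every later pup is fully floxed.
3. Intercross them. Expect one quarter Crh(Cre/Cre) knockouts, with one-copy and Cre-negative littermates as controls.
4. Genotype both wild-type and knock-in Crh alleles, because a Cre band cannot distinguish one copy from two.
5. Raise Crh(Cre/Cre); Bmal1(+/+) mice from the parental line to test for knock-in side effects. Abandon homozygosity if they are abnormal or the insertion disables Crh.
6. Before expanding, co-stain CRH and BMAL1 in one-copy and two-copy floxed mice. Give intraventricular colchicine 24 hours before perfusion to reveal cell bodies. Knockouts should have normal CRH neuron counts and lack BMAL1 in those neurons, while retaining it in neighboring cells and the suprachiasmatic nucleus. Evidence is limited to males and other labs' results are mixed, so do this check yourself.
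7. Allow a week of cage habituation and a day of darkness, then collect feces every four hours for three dark days. Light cycles can drive these neurons even without BMAL1.
8. For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, where 12 is subjective dusk. Expect roughly half the control amplitude in knockouts, with unchanged troughs.
9. Apply a Rayleigh test to peak times, since averaging makes scattered peaks look flat. Pool controls only if all retain BMAL1 and have similar rhythms.

This cross also affects CRH cells elsewhere, so a PVN-specific claim requires local manipulation.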